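A day in concentrated MG132, which blocks a cell's protein disposal machinery, ought to make an introduced protein pile up. Its band on a blot can fade instead, because the messenger RNA needed to make it declines, for unknown reasons.

Worms given the sulfide donor GYY4137 together with a superoxide dye may barely glow. Superoxide seems to have vanished, but the donor has probably disabled the dye, by chemistry that remains unidentified. Both treatments disturb the means of observation.

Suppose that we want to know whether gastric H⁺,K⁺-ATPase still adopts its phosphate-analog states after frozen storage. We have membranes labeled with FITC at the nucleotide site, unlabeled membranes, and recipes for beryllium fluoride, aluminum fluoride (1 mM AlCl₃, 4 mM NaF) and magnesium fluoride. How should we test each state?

Fluorescence is tempting, but an additive that reaches the reporter can change the reading independently of its target. Here FITC corresponds to the worms' dye, and aluminum fluoride to the donor or MG132. It quenches strongly and apparently nonspecifically, so even a damaged batch might seem responsive. Unlabeled membranes and fluoride-free controls would miss this, since neither combines dye and complex.

Test the aluminum state structurally or by radiolabeled antagonist binding. For fluorescence, form the true phosphoenzyme, E2P, with 5 mM MgCl₂ and 5 mM phosphate, expecting a rise near 8%. Against that, compare separate cuvettes given 1 mM BeSO₄ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF.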